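A quick count of cells stained by the antibody CC1 can overstate how many oligodendrocytes, the cells that insulate nerve fibres, an injured mouse spinal cord contains. A day after injury, nearby grey matter neurons can stain too, for unknown reasons. Their proteins may then be attributed to oligodendrocytes.

In general, a label trusted beyond its tested setting can lend one population the properties of another. Apply that to this plan.

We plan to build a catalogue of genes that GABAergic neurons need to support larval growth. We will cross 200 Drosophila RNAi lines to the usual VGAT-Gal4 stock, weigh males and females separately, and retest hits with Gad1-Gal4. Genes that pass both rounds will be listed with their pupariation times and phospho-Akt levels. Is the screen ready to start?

| Role | Spinal cord | Screen |
|---|---|---|
| Label | CC1 | VGAT-Gal4 |
| Intended cells | Oligodendrocytes | GABAergic neurons |
| Also included | Neurons | Insulin-producing cells (IPCs) |
| Misassigned property | Protein expression | Growth control |

Unlike CC1, the driver needs no injury to include the extra cells, so ordinary larvae will reveal them.

The retest leaves the catalogue open to false entries. Gad1-Gal4 lacks IPCs, but the two drivers label different populations, neither wholly GABA-positive. A gene could pass once through IPCs and again through other GABA-negative neurons.

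Amend the screen before starting:

- Stain both reporter patterns for GABA and Ilp2.
- Test every hit with Ilp2-Gal4. Normal phospho-Akt does not exclude IPCs.
- Repeat VGAT-Gal4 hits with Ilp2-LexA and LexAop-Gal80, verifying reporter loss in IPCs. Any IPC contribution should disappear.
- List Gad1-Gal4 hits as "required in Gad1-Gal4-expressing cells" until an intersection, validated by GABA staining, supports more.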